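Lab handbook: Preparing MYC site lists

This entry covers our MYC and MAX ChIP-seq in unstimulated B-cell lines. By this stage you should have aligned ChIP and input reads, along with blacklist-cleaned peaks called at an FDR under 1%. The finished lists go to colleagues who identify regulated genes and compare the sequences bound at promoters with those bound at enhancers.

1. Fetch a DNase map for the line. Primary B cells will serve if their state is similar, because close relatives share much of their open chromatin.

2. **Keep a peak only if its best 250 bp overlaps a DNase-sensitive region.** Significance alone can leave a quarter or more of the list in closed chromatin, and such calls usually fail confirmation. Archive them, since a minority are real.

3. Process MYC and MAX alike, or differences in handling will look biological.

4. Log promoter losses (within 500 bp of a start site) and distal losses separately, because the excess is mainly in apparent enhancers. If most peaks vanish, inspect the antibody and map.

5. Assay 10 to 15 random loci each from kept peaks, archived peaks, and peak-free open regions in two new ChIPs, because the evidence behind this rule is modest. Twofold over the mean of two negative regions, after input normalization, is a qPCR pass. Revisit the filter if archived peaks often pass.

6. Search promoters and distal sites separately, since motif variants can differ.

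Do not reuse this procedure for pioneers, heterochromatin proteins, or chromatin-remodeling treatments, where real sites can lie outside the map.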